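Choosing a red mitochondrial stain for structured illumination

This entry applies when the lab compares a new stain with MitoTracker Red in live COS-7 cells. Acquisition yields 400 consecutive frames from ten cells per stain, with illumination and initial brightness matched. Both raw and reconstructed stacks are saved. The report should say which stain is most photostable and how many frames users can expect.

A quick whole-cell curve would overstate useful lifetime and might reverse the ranking. Dye escaping light-damaged mitochondria can fluoresce in the endoplasmic reticulum (ER), where background subtraction cannot remove it.

1. Take intensities from averaged raw images if reconstruction rescales them, so that frames are comparable.
2. Lightly smooth a duplicate and recalculate an Otsu mask for every frame. Mitochondria move, and a fixed cutoff hides loss by dropping dim pixels.
3. Inspect early, middle and late masks. Stop the curve where they admit ER or miss faint mitochondria.
4. Record unfiltered, background-subtracted means for the mask, the cell, and cytoplasm beyond a slightly dilated mask.
5. Normalize mask and cell values to frame 1 and plot both. Report frames to 20% mitochondrial loss and final retention, since stains may separate late.
6. Divide the cytoplasmic mean by the mitochondrial mean. A rise suggests relocation, which an ER marker can confirm.
7. Score damage separately, as frames until reconstructed mitochondrial width (full width at half maximum) grows by 25%.
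8. Repeat with slightly shifted thresholds, because this recipe is not formally validated.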